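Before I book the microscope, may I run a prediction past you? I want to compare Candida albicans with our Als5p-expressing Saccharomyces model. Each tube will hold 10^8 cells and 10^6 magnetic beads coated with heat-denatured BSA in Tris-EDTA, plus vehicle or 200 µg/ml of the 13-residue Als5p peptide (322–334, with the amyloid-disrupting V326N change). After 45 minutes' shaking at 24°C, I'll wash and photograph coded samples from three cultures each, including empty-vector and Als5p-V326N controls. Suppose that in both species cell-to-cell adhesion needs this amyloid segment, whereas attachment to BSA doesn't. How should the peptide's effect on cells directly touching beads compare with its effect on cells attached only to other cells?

Start with the space available. You have 100 cells per bead, and a bead roughly the size of a yeast cell can accommodate only about ten directly. Bead surface therefore runs out long before cells do, and most cells in a large aggregate must be held by other cells.

The peptide won't run out. At roughly 1.4 kDa, 200 µg/ml is about 150 µM. Assuming a millilitre, that supplies nearly 10^9 molecules per cell, against perhaps 10^5 to 10^6 adhesins. It also diffuses across cellular distances in under a second, so it arrives well before aggregates develop. Because it retains most of the native sequence but propagates amyloid poorly, it can plausibly cap growing assemblies.

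That excess does raise the possibility of nonspecific coating. However, a short, fairly polar peptide with little net charge is an unlikely general blocker, and coating heavy enough to prevent aggregation should also reduce attachment to BSA. Your Als5p-V326N cells, with and without peptide, would reveal that. A scrambled peptide would help if you later want to claim sequence specificity, but the prediction doesn't depend on it.

In both species, I would expect the peptide to sharply reduce cells attached only to other cells while largely sparing those touching beads. Large aggregates should give way to beads carrying a single, possibly incomplete, layer, resembling the V326N control, while empty-vector beads stay nearly bare. Score the two populations separately per bead, since total bound cells will fall even when direct attachment is unchanged.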